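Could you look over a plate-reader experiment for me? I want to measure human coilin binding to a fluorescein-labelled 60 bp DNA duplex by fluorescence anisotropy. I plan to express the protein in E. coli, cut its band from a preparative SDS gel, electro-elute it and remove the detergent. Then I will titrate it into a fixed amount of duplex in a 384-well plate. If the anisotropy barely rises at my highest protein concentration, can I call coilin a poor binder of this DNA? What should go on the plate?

That curve alone would not justify the call. Human coilin holds on to bacterial RNA and DNA through boiling in SDS, electrophoresis and electro-elution, even when it runs as one band. In gel shifts, the RNA interferes with its DNA binding. Your readout is different, but you would be pipetting the same material, so build the plate around removing that RNA.

1. Divide one stock in two. Before adding any duplex, digest one half for 30 minutes at 37°C with 0.5 units of RNase A and 20 units of RNase T1 per 500 ng of protein. This clears visible RNA from human coilin and is a starting point to adjust for your assay. Incubate the other half identically with buffer.

2. Titrate both halves against the same duplex on one plate. This is the comparison that tells you whether RNA is holding the signal down.

3. Add wells of duplex with RNases alone, matching the amounts across your titration. RNase A can bind DNA, and you must not credit its signal to coilin.

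4. Add digested coilin without duplex as a background control. If you confirm the result on a stained gel, load this sample there too, since bacterial DNA survives the digest and could resemble a shifted band.

5. Confirm that the digested coilin remains in solution, as RNase makes some proteins precipitate.

6. Check that a stained agarose gel shows no RNA. Remove the digestion products and read A260/280, taking about 0.5–0.7 as a rough guide. Remaining DNA will also push this up.

7. If RNA persists or the protein precipitates, try anion exchange, or else on-column washes with 4–8 M urea and then refolding. Each strips most RNA from at least one other protein, but may or may not restore DNA binding. Repeat steps 5 and 6 on the product.

Call coilin a poor binder under your conditions only if the curve stays low with soluble, RNA-free protein.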